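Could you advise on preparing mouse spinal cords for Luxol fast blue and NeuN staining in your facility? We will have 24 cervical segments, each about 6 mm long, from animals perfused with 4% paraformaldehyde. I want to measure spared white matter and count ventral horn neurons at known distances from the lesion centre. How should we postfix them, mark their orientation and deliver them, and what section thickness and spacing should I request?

I would request 20 µm transverse cryosections in ten interleaved series, giving 200 µm spacing for each stain.

1. Postfix overnight in 4% paraformaldehyde at 4°C. Keep timing identical, as prolonged fixation weakens NeuN staining.
2. Rinse in PBS, then transfer to 30% sucrose at 4°C until the cords sink, usually in one to three days.
3. Centre each segment on the lesion. Mark the rostral end and one side with different tissue inks, and photograph it beside a ruler.
4. Deliver cold in sucrose, in individually coded tubes with an orientation key. If delivery is over a week away, embed in OCT, store at −80°C and send on dry ice. Confirm the handover format before perfusing.
5. Request all sections on charged slides (about 300 per cord), with losses logged to preserve distances. Use one series for Luxol fast blue, the adjacent one for NeuN, and freeze the rest.

Define the epicentre as the section with least spared white matter, and count blind at matched distances on either side. NeuN also labels interneurons, so add ChAT if you want motor neurons specifically.

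For very small lesions, stain every fifth section. Paraffin at 5 to 10 µm gives crisper morphology but needs antigen retrieval and shrinks tissue. Either way, send a spare cord first to settle the staining conditions.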